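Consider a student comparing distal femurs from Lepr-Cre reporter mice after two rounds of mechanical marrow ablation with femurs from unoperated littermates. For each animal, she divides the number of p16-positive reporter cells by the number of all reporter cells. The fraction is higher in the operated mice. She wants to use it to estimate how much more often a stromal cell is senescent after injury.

Begin with how a cell enters her count. Recombination is permanent, so the reporter marks current stroma (s), adipocytes descended from it (a), and other cells (o). If each type has N cells per marrow area and stains at rate r, her fraction is

F = (Ns·rs + Na·ra + No·ro) / (Ns + Na + No).

She wants rs. However, repeated injury raises Na, and if adipocytes stain more often than the rest, F rises with every rate unchanged. In this injury setting, the adipocyte term is expected to dominate the numerator.

One value of F cannot determine these separate terms. Sorted-cell qPCR cannot supply them either, because it averages transcripts over a different mixture, largely missing mature adipocytes.

The terms must therefore be observed directly. She should co-stain p16 with perilipin and LepR, settle nuclear ownership in z-stacks, and define stroma as LepR-positive and perilipin-negative. Counting all cells N and positive cells P by type gives r = P/N and the signal share P/ΣP for each animal.

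Against same-sex littermates, higher Na with steady ra indicates a shift in composition. Her stromal hypothesis requires rs itself to increase.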